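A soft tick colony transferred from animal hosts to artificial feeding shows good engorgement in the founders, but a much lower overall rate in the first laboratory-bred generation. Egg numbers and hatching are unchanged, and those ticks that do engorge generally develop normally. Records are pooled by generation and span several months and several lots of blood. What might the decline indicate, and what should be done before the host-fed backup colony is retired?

The likeliest explanation is that the youngest stages are failing to feed through the membrane. The founders were probably adults and large nymphs, whereas their offspring began as larvae and small nymphs with much shorter mouthparts. Pooling by generation would make that stage effect look like a generational decline. Normal hatching, and normal development after engorgement, point towards difficulty getting the meal rather than poor nutrition.

A poor blood lot or drift in feeder conditions comes next, and would affect all stages on particular dates. Ticks may also have been offered blood too soon after hatching or moulting, or counted at a stage that doesn't feed, as with Ornithodoros moubata larvae.

Split the records by stage, date and lot where possible. Then divide siblings of each early stage among the current membrane, thinly stretched Parafilm and a host, using about three groups of 20 per treatment and one blood lot at 37°C. Include adults as a feeder control. Improvement on Parafilm implicates the membrane, while success only on the host suggests mouthparts too small for either membrane, missing cues or too little attachment time, since some larvae need days. Failure on all three points to readiness or rearing conditions.

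If larvae fail on both membranes, try immersion, which works for O. tholozani but needs piloting in other species. Leave five larvae, 14 to 32 days after hatching, in 100 µL of fresh heparinized bovine blood overnight at 35°C. Wash in PBS, dry, house singly, and score engorgement, deaths and moulting.

Keep the backup until artificially fed ticks have completed a whole life cycle, preferably two, with enough viable offspring to sustain numbers. If one stage still fails, retain host feeding for that stage alone.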